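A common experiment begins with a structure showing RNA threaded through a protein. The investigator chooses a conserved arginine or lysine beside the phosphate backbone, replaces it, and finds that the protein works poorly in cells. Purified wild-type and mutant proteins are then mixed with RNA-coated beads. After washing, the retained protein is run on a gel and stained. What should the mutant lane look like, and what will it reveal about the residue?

Intuition suggests a faint band, but this can underestimate recovery severalfold. Conservation and phenotype show that a residue matters. Band strength depends on the contacts that remain and on how the assay concentrations compare with the dissociation constant, Kd. The first two steps therefore matter most.

1. **Survey the interface.** If one peripheral contact is removed from a long, tightly binding channel, expect a normal or slightly weaker band. Expect greater loss if the interface is small, the contact is buried or base-specific, several contacts are removed, the protein misfolds, or binding is already marginal.

2. **Calculate occupancy.** With total protein P and total RNA sites R, the fraction of protein bound is f = [S − sqrt(S² − 4PR)]/(2P), where S = P + R + Kd. Coomassie detection usually calls for micromolar reagents. At 1 µM protein and 2 µM sites, weakening Kd from 10 nM to 100 nM only lowers binding from 99% to 92%. Even at a Kd of 1 µM, 59% is bound.

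3. **Account for washing.** Without rebinding, a fraction exp(−koff × t) survives, where koff is the dissociation rate and t is total wash time. A rate of 0.003 per second leaves 84% after a minute. Twice that rate leaves 70%, and ten times leaves 17%. Predict a faint band only if you have grounds for such a large acceleration. Moderate salt alone is insufficient grounds.

4. **Quantify.** Similar input-normalized bands show only that binding persists. Compare affinities by titrating protein against trace RNA in a gel shift, or obtain rates by biolayer interferometry.

5. **Explore other functions.** An exposed residue may also contact a partner protein. If the replacement is cysteine, test serine as well to check for disulfide artifacts.

Experimental support for this expectation is limited and mixed, and the explanations are plausible but not directly tested. Use step 4 to check your own protein.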